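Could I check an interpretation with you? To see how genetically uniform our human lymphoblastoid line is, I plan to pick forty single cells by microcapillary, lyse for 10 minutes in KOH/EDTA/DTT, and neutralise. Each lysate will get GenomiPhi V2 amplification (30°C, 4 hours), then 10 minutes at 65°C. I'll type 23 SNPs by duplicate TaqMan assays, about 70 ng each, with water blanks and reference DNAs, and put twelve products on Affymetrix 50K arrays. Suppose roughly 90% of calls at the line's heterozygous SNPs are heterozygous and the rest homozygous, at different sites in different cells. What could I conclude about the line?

Let's follow one heterozygous site. We usually start with just one copy of each allele. Either can stick to the capillary or tube, break during alkaline lysis, or be primed late. GenomiPhi then multiplies whichever gets a head start, so the other may end up too scarce to call.

Our 70 ng aliquots look generous, but both come from that same skewed product. Duplicates will agree, and the arrays will inherit the imbalance. Blanks reveal contamination, while bulk reference DNA has too many starting copies to reveal dropout.

How much dropout would we need? Losing each allele about 5% of the time gives roughly 10% homozygous calls, which is entirely ordinary for single-cell amplification. Real loss of heterozygosity would usually affect contiguous stretches, often shared within a subclone. Independent point changes at a tenth of these sites are implausible.

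We would therefore read the scattered homozygous calls as allele dropout. The result is compatible with a uniform line, although it cannot exclude rare subclones or small changes. We should look for long or recurrent homozygous runs on the arrays, check that tubes of pooled cells restore heterozygosity, and confirm any candidate in unamplified DNA from expanded clones.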